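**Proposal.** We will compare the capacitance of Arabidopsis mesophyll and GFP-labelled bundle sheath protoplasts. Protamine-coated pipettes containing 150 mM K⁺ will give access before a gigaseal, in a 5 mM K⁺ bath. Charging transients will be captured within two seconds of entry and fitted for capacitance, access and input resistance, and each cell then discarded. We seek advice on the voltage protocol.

**Review.** Confusing the cell types would be the usual concern, but the label takes care of that. I also considered the baseline setting, since a routine condition, kept up long enough, can wear down an unconventional preparation. When these protoplasts open before sealing, negative holding often brings increasing inward current and eventual loss, by an unknown mechanism. Long recordings are therefore held at 0 mV.

To spoil a result, though, that decline must develop before the data are in. Your cells might well fail later, but you need only two seconds, and your fit allows for the conductance present then. Use an ordinary −70 mV hold, apply a short train of 10 mV steps, and fit the averaged transients as planned.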